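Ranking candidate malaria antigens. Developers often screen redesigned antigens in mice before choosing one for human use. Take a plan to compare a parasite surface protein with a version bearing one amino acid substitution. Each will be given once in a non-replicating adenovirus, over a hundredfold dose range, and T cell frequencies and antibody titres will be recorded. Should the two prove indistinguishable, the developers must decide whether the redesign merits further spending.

Retain the redesigned antigen and compare it with the original as mRNA or adjuvanted protein. An antigen variant can match wild type across adenoviral doses in mice yet elicit stronger T cell and antibody responses as mRNA, and stronger antibodies as protein. This behaviour is known for a HERV-K envelope point mutant in Ad19a, and a tie between malaria antigens should be considered undecided.

Begin with about ten mice per construct. For mRNA, administer 1.5 µg in lipid nanoparticles intramuscularly as a prime and again as a boost, distributing 100 µL between the hind legs. Stimulate splenocytes with peptide for 5 hours, count T cells positive for both IFN-γ and TNF-α, and assay antibodies by ELISA. Lower responses than with adenovirus are expected, so comparisons are made within a format. For protein, administer 5 µg subcutaneously in 100 µL of 1:1 AddaVax:PBS and test serum at 1:50 on cells expressing the original antigen.

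A wide dose range is less informative than it appears. At low multiplicity, dilution mainly reduces how many cells are transduced, leaving the output of each much the same, and that output may be high enough to mask a substitution. Alternatively, innate stimulation by the vector may make the substitution redundant, or the tie may come from a dose ceiling or the lack of a boost. A second format is useful in each case. To check for a ceiling, dilute until responses to the original clearly decline, and rank the vectors there if they separate.

For a human vaccine, also examine the existing vectors in donor-matched human monocyte-derived dendritic cells, alongside empty vector. Start at a multiplicity of infection of 50 and measure surface antigen and viability at 48 hours. This reveals differences in cellular behaviour without measuring immunity.

Faced with a tie throughout their range, the malaria developers should keep the redesign and fund a twenty-mouse mRNA prime and boost.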